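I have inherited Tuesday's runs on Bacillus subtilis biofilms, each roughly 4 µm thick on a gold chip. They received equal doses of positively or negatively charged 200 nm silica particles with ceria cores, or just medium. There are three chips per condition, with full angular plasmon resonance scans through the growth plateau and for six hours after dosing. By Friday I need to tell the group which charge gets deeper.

Six hours is short. The resonance angle can drop for about eight hours with or without penetration, because loosening of the film's base can outweigh the particles arriving there. I need the dip's minimum reflectivity, R, which rises with scattering or absorption near the gold.

I'll fit each dip locally, without rescaling, for R and angle θ. Then I'll subtract their values at dosing, remove the medium-only changes, and plot ΔR and Δθ over time. The charge with the larger, faster sustained ΔR ranks first, provided the difference exceeds the variation among chips. On a plot of ΔR against Δθ, I only need upward movement, even if θ is falling. The waveguide feature is too likely to fade to help.

Restructuring could also lift R, so I'll request confocal stacks and see whether a Fresnel fit with basal and bulk layers shows a higher basal imaginary index. This approach rests on one species and particle type, so I'll book a 48-hour repeat to see whether our angle eventually passes baseline.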